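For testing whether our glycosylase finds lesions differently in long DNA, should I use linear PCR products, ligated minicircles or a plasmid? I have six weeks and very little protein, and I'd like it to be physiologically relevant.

I'd use a plasmid carrying one defined lesion. A single preparation gives you supercoiled, relaxed and linear DNA with the same sequence, and it is the most physiological of the three. Protein needn't limit you, because search experiments work best with low or subnanomolar enzyme.

Start with a roughly 3 kb vector containing tandem nicking sites, borrowed if possible. Nick 50 to 100 µg, exchange the short strand for a 20- to 50-fold excess of phosphorylated lesion oligo, ligate, and remove unsealed molecules with T5 exonuclease. The product is relaxed, so treat a portion with gyrase. Allow three weeks for construction and three for measurements.

I'd compare:

- Supercoiled and relaxed circles, to test topology.
- Linearized plasmid with a central lesion, as your long DNA reference.
- The same DNA cut to leave the lesion on a short fragment, with the other fragments still present. This tests length while holding total DNA constant.

Try 2 to 5 nM plasmid and 0.1 to 0.5 nM enzyme in 10 µL reactions, with BSA to limit adsorption. Run time courses at about 50 and 150 mM potassium salt, since low salt exaggerates sliding. Stop the glycosylase, cleave abasic sites with APE1, and follow nicking of circles on ethidium agarose. To compare all forms, excise and end-label the lesion fragment for a denaturing gel. Include lesion-free and no-glycosylase controls.

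PCR products are better if length is your only question, or if you have no working plasmid by week three. Ligate PCR arms to a synthetic lesion duplex, because a modified primer leaves the lesion near an end and the polymerase may stall or miscode opposite it. Minicircles suit questions about bending, but are too short for this one.

Before committing protein, check for a burst on a short duplex. Many glycosylases release product slowly, which can hide differences in search. If yours does, compare two distinguishable substrates competing in one tube.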